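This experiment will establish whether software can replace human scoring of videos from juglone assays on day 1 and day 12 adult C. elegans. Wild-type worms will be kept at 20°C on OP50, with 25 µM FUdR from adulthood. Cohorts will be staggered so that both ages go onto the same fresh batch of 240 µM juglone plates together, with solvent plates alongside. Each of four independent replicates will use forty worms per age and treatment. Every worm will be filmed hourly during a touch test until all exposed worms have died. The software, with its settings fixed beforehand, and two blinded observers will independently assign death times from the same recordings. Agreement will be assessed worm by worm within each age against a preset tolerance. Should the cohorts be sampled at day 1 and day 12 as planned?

A day 12 worm can be alive while doing little more than moving its head after a touch. Software that easily recognizes a vigorous young animal could therefore declare an old one dead hours early. In a study of stress resistance, that error would masquerade as biology. Here it is exactly what needs to be detected, and assessing agreement within each age prevents good performance on young worms from hiding it. The old worms on solvent plates will also show whether sluggishness alone provokes false death calls.

Several things complicate a comparison of survival between the ages. The older cohort has spent longer on FUdR, feeds more slowly and may already have lost its frailest members. Juglone also loses potency in plates, although simultaneous exposure on one fresh batch largely equalizes that. All of these can change when a worm dies, but the software and the observers are judging the same death from the same recording. None can manufacture agreement, and fixed settings and blinding prevent either judgment from being adjusted toward the other.

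Could the old worms die so quickly that hourly filming makes agreement trivial? If nearly all were dead at the first recording, matching times would say little about following a gradual decline. Older animals may well die sooner, but nothing given indicates so complete a collapse, and it would be obvious in the observers' scores. Even then, the software would have to distinguish dead exposed worms from feeble living controls of the same age. With 160 worms per age and treatment across four replicates, a frequent error of that kind should be visible, while disagreement between the two observers will show how ambiguous the recordings themselves are.

Choosing a younger second cohort would probably improve agreement, but only by removing the animals on which the software most needs testing. Whether it will pass is uncertain, yet there is good reason to trust this design to find out. The cohorts should be sampled at day 1 and day 12 as planned.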